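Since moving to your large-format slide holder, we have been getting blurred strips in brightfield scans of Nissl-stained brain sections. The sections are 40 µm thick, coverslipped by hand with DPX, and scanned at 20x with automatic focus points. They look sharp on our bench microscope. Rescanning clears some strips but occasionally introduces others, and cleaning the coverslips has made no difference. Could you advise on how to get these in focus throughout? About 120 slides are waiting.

The likeliest cause is a focus map that is too sparse or picks different depths within the 40 µm sections, which would explain why the strips move between scans. Please try these steps on two affected slides.

1. Check the seating, since the problem began with the new holder. The DPX should be fully hardened, with no mountant, label or overhanging coverslip on the supports. Slides should neither rock nor bow.
2. Place focus points manually every 2 to 3 mm on well-stained tissue, avoiding folds, ventricles and bubbles. Remove any whose height differs sharply from its neighbors.
3. If blur remains, use a z-stack with extended focus, if available. Start with 2 µm steps across about 30 µm, widening the range if the sharpest plane lies at either end. Test a small region first, as time and file size rise quickly, and keep the individual planes if you will count cells.

To check the holder, rescan a slide rotated 180 degrees. Blur that follows the tissue suggests uneven mounting, while blur that stays at the same holder position suggests a support or stage problem. In that case, send us both scans and your scanner model.

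Once both test slides scan cleanly twice, run the rest in batches of ten to twenty, checking each batch.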